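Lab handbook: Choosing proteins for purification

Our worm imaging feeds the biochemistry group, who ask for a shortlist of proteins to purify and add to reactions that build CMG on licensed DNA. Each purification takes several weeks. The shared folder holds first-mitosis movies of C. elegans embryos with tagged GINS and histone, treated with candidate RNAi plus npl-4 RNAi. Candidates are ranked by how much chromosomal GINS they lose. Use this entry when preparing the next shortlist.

1. Treat the ranking as a list of unsorted hits. Depleting an activator can also erase mitotic GINS, and that protein might do nothing in an assembly reaction after weeks of purification.
2. Reimage each depletion without npl-4 RNAi, following the female pronucleus from the close of meiosis II. Its chromosomes stay condensed longer when assembly or activation fails, so recruitment can be seen directly.
3. Measure the delay and chromosomal GINS relative to nucleoplasm. Run untreated, cdc-45 RNAi and mcm-10 deletion embryos, because these define normal, unassembled and slowly activated states.
4. Shortlist candidates whose depletion gives a delay with no bound GINS. Check licensing and nuclear GINS first, since a shortage of either would look the same.
5. Redirect candidates whose depletion gives a delay with persistent GINS to an unwinding assay, after confirming bound CDC-45. CMG forms without them, so activation is the likely role.
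6. Keep candidates with no delay as unresolved, because partial depletion or redundancy can mask a requirement.
7. Tell the biochemists that shortlisted proteins might also act in activation, which this imaging cannot test.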